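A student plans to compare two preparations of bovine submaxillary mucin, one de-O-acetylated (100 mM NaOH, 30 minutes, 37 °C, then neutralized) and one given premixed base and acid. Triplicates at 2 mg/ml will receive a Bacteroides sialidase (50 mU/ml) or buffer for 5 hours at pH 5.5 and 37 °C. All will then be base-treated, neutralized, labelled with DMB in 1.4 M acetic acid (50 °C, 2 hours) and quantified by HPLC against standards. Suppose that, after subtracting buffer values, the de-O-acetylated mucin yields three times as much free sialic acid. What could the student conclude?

Let's put supply beside capacity. If mucin is roughly 10 to 15% sialic acid, we have about 0.6 to 1 mM. At 50 mU/ml, the sialidase could nominally release 15 mM in five hours. Even allowing for slower action on mucin, we are probably measuring something near the accessible pool, rather than an initial rate.

Could our handling free bound sialic acid and mimic the enzyme? The linkage is fairly stable at pH 5.5 and in mild base, and any glycans shed by base generally keep their sialic acid attached. Warm acetic acid is the likelier source, releasing perhaps a few percent to a few tens of percent during labelling. However, the buffer tubes undergo that too. Digested samples have less bound material left to hydrolyse, so subtraction slightly overcorrects: if labelling frees 10% of what remains bound, we recover 90% of the true enzymatic release. Because everything is base-treated before labelling, that factor should be similar for both preparations and cancel in the ratio. It would have to differ enormously to create a threefold effect.

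That final base treatment also converts released O-acetylated forms to their parent sugars, so they are not missed, while the premixed control matches the salt.

The student can conclude that base-labile groups, almost certainly O-acetyl esters, protect much of this mucin's sialic acid from this sialidase. About two-thirds of what is releasable after de-O-acetylation resisted release in the control under these conditions. We cannot read that as a threefold rate difference or identify which acetyl position is responsible.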